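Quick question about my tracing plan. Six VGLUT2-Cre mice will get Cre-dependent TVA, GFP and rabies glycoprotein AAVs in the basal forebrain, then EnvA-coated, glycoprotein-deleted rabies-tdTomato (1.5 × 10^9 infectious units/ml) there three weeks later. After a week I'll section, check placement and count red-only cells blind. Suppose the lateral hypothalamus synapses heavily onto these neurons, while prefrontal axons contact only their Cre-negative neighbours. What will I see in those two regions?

Let's follow the virus. EnvA restricts entry to cells expressing TVA, and onward spread requires glycoprotein. Our VGLUT2 starter cells have both, so they turn red and green and pass rabies to their presynaptic partners. Those partners lack glycoprotein, so spread stops there.

Could the stock enter prefrontal axons without TVA? Mice lack a functional EnvA receptor, so this would essentially require residual particles carrying native rabies glycoprotein. If we inject roughly 200 nl, we deliver about 300,000 infectious units. Contamination at one part in 100,000 would give about three such particles. Substantial false labelling would need hundreds or thousands, which means a badly pseudotyped batch, and we have no reason to assume that.

We should also consider slight Cre-independent expression from the AAVs. Very little TVA is enough for entry, so some Cre-negative neighbours could turn red without visible GFP. To label their prefrontal inputs, though, they would also need enough glycoprotein to support spread, which takes far more expression than leak usually supplies. This mainly complicates red-only counts around the injection site. Cre-negative neighbours infected because they synapse onto starters are likewise dead ends. A Cre-negative mouse given the same injections would show the background from both leak and contamination.

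We should therefore see many red-only neurons in the lateral hypothalamus, mainly on the injected side, and none or only an occasional stray cell in prefrontal cortex. The hypothalamic cells will represent a subset of the true inputs, since transfer is incomplete, but the contrast should be clear.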